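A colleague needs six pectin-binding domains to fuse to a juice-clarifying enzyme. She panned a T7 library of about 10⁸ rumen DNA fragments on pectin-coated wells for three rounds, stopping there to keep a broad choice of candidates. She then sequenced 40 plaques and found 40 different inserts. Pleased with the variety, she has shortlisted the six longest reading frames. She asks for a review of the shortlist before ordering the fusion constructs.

The order should wait, because these inserts are probably background. Panning on glycans can give a net gain of only 10- to 15-fold per round. Three rounds would lift a single clone from 10⁻⁸ to roughly one in 30,000 at the upper rate. Its chance of appearing in her sample, 1−(1−f)^40 for clone fraction f, is then about 0.1%. Forty unrelated inserts are what she should expect even if the library holds excellent binders.

A useful shortlist requires a longer selection.

1. She should set its length from n = log(target odds / starting odds) / log(E), with odds of f/(1−f) and net gain per round E. Reaching 10% takes six or seven rounds, so she should allow eight in total.

2. The assumed gain has little evidence behind it. She can check it by mixing a known pectin binder with insertless phage at several ratios, including 10⁻⁸, and following it by plaque PCR.

3. If her original input held about 3,000 copies per clone, she can resume from round three. If coverage was poor, she should restart, binding overnight at 4°C in the first round.

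4. Later rounds need two hours of binding at 37°C, six washes with Tween, and three without. The blocker should alternate between 3% BSA and 5% skim milk every two rounds.

5. She should elute with competing sugar for an hour at 37°C, titer an aliquot, amplify the rest, and archive each pool.

6. Candidates should come from recurring insert sizes confirmed by sequencing. Only those whose purified proteins bind pectin, preferably in a multivalent assay, should become fusions.

She may end up with fewer than six. Long selections often leave a handful of sequences from abundant organisms, and outpaced clones will not return. If breadth matters, she can deep-sequence the archived middle rounds.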